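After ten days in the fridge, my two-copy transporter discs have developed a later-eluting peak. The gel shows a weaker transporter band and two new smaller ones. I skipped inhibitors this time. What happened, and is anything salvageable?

This is almost certainly proteolysis. A weaker parent band with two discrete new ones suggests a cut in an exposed loop or linker, particularly if their sizes add up to roughly the original. The likeliest source is a trace of copurified protease, followed by microbial growth if the buffer had no azide. The later peak could be a released soluble domain or discs that have lost some bulk. Discs simply falling apart wouldn't produce new bands.

Some of it may be salvageable. Add an inhibitor cocktail now, with 1 mM fresh PMSF and 1 mM EDTA if the transporter tolerates it, then spin and rerun size exclusion cold. Put both peaks on a gel beside any frozen starting material, without boiling. Fragments without scaffold in the late peak indicate a released domain, while fragments with scaffold suggest clipped discs. Check that the scaffold is still full length, and blot for the tag if you want to locate the cut. If the sample is cloudy with microbes, discard it.

Don't trust the original peak on position alone, because cleaved membrane proteins often hold together. With two copies per disc, random cleavage of 30% of the chains leaves only about half the discs fully intact, and neither size exclusion nor a tag pulldown will cleanly remove those with one good copy. If the best fractions are mostly full length and retain normal specific activity, use them for pilot work within a day or two. For structures, quantitative kinetics or anything depending on both copies, remake them.

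Next time, include inhibitors from lysis onwards, filter the final sample, and add 0.02% azide if your assay allows. PMSF decays within hours in water, so it won't provide lasting protection. Use the discs within three days or so, and snap freeze the rest in 10% glycerol after testing one thaw. If the same fragments return, add an ion exchange step before assembly or alter the vulnerable linker.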